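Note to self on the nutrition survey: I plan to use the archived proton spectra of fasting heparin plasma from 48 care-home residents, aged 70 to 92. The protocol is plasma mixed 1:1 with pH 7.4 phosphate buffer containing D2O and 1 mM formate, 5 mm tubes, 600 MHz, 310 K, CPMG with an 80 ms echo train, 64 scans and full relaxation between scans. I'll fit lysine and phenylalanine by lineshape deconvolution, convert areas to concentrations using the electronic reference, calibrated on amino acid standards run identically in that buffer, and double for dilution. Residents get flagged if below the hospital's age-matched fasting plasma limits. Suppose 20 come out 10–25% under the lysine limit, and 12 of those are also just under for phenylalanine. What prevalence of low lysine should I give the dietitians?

The tempting figure is 20 of 48, or 42%, so let's see how much measurement bias it would take to erase it. A resident exactly at the limit would read 10–25% low if we recovered only 75–90% of the lysine signal. We are looking for anything that could lose that much in plasma without doing so in the standards.

Doubling correctly undoes the dilution, and full relaxation removes saturation. The electronic reference avoids the problem of an internal standard binding to protein, and heparin adds no serious interference. Noise could move borderline people across the limit, but would scatter them both ways. Overlap and storage could contribute errors, although lysine is reasonably stable in properly frozen plasma.

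The larger difference is that our standards contain no protein. Assuming a typical plasma albumin of 0.6 mM, our tubes hold 0.3 mM, against typical diluted levels of about 0.09 mM lysine and 0.03 mM phenylalanine. Association with protein can reduce the visible signal of both, and the CPMG filter suppresses molecules whose transverse relaxation is accelerated by even transient binding. Over 80 ms, an extra relaxation rate of 1.3 per second loses 10%, and 3.6 per second loses 25%. Those correspond to only about 0.4 and 1.1 Hz of extra linewidth, so our fits could look excellent. Deconvolution cannot restore signal lost before acquisition, and running buffer standards identically does not correct for it. Meanwhile, the hospital's limits most likely come from deproteinized plasma, where loosely bound amino acids are released and counted.

Does the low phenylalanine support a dietary explanation? Poor intake is plausible in care homes and could lower both, but so could signal loss, so those 12 residents cannot decide it. Nor can we apply a blanket correction, since the loss is unmeasured and may vary with each resident's proteins.

We should give the dietitians no prevalence yet. I'm confident these spectra alone cannot support 42%, although some residents may truly be low. Let's have retained plasma, or fresh fasting samples, from all 48 measured by the hospital's own amino acid assay and report the prevalence from that.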